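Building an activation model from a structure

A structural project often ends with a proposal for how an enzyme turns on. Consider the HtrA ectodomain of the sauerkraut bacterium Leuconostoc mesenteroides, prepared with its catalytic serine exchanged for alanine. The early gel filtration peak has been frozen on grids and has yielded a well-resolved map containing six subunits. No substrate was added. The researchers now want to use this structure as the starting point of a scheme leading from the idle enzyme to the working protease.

The first state in the scheme must be established with wild-type protein. Replacing the catalytic serine can make an otherwise monomeric ectodomain purify mainly as hexamers, and these can give excellent maps. Microscopy will not expose the problem, since it largely misses monomers of this size. Retained host peptides might drive assembly, but the substitution may also alter the protein itself. A stripped and refolded mutant therefore remains an inadequate reference.

Prepare the active ectodomain with the same ends and tag, as self-digestion is often manageable. Establish that it is intact on a gel and degrades β-casein. Chromatograph both forms without substrate at several matched concentrations, and divide each apparent mass by the mass of one chain. Use light scattering where the ratio is unclear. A monomer is credible for a Gram-positive HtrA, despite the familiar trimers of other family members.

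If the wild type is monomeric, begin the scheme there and describe the map as mutant-associated. This behaviour is documented for only one enzyme, so let the comparison decide. The hexamer could still matter on membranes or with substrate, but that role needs separate evidence.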